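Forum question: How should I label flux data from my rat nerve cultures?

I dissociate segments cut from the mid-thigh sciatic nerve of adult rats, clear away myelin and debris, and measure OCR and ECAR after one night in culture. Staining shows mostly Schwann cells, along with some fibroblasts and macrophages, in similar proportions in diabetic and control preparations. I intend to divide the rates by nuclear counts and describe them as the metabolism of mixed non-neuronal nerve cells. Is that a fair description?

A well's flux is the sum of what its cells produce, so a few very large cells can outweigh many small ones. This matters in overnight cultures of adult rat dorsal root ganglia, where neuronal cell bodies make up only about a tenth of the cells yet can generate most of the OCR and ECAR. Calling those signals glial on the strength of a cell count would be a mistake.

Your tissue comes from the nerve trunk at mid-thigh. The cell bodies belonging to its axons lie in the ganglia and spinal cord, so they never entered your digest. You therefore have no population of large neurons whose contribution needs separating, and your description is fair.

Go ahead and subtract the background wells, divide by the nuclei in the measured area, and compare diabetic and control preparations run on the same plate. Use the animal as the replicate and report the staining proportions alongside the rates. Keep the word "mixed" in your label, because the fibroblasts and macrophages contribute along with the Schwann cells.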